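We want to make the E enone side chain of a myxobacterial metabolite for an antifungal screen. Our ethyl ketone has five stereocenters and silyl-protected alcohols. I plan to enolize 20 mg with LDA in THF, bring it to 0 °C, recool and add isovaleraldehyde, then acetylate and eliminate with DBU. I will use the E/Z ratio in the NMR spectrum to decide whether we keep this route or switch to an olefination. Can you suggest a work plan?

A mixture from that single run could make you abandon a good route. With LiTMP and similar partners, enolization above −30 °C gives approximately 3:1 E/Z at the end, although warming only to −50 °C gives excellent E selectivity. DBU does not level out the difference. Precedent is limited and doesn't establish what LDA does, so test your own case.

Divide the ketone between two flasks with internal probes. Add base at −78 °C and stir for 30 minutes. Give one flask 20 minutes at −50 °C and the other 20 minutes at your planned 0 °C. Return both to −78 °C, add the aldehyde, and treat them identically through acetylation and elimination, pooling the aldol diastereomers within each run. Measure E/Z before purifying the enones.

Two clean E samples mean that either temperature will serve. Two similar mixtures call for a look at the substrate and elimination, though even −50 °C could be too warm. If the 0 °C flask gives more Z, adopt the cold schedule and judge the route on that result.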